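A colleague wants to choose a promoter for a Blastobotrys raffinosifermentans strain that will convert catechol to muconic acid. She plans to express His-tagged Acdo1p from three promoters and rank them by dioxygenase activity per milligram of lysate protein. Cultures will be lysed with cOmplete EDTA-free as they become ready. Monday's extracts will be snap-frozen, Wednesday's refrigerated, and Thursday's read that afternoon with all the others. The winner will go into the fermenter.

On review, this schedule could pick the winner by harvest day. Liquid nitrogen will destroy the activity in Monday's extracts, and Wednesday's will lose about half while waiting. The cocktail can also suppress every sample by more than 90%, making all three constructs look poor. Dividing by total protein corrects none of this, because inactive enzyme still counts as protein.

She should lyse each fresh culture cold, near pH 7.5, without cocktail or EDTA, and measure it immediately. Each session needs empty-vector and known-active controls, with readings at 260 nm in 50 mM Tris-HCl, pH 7.5, containing 0.5 mM catechol, at one fixed temperature within 20-25°C.

With the empty-vector rate removed, (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume) gives U/mL. Dividing by protein in mg/mL then gives the figure to rank.

The review recommends three separate assay sessions, with the fermenter strain chosen solely from those fresh readings.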